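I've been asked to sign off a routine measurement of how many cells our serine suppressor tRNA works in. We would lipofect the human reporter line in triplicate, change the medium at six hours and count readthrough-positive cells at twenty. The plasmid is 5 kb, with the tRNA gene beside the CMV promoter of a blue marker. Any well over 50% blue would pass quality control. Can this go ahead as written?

That pass mark assumes that if one gene on a plasmid is working, the one next door is too. But sharing DNA can change a gene's output, even with a different polymerase on each, possibly by changing where the molecule settles in the nucleus. A check on the unaffected gene would miss that.

Our check watches Pol II, and our result depends on Pol III, which happens to be the side that suffers. An active CMV cassette on the same plasmid can leave under 2% of cells showing readthrough at twenty hours, severalfold fewer than without it. Blue counts can be normal, as can the brightness of the few responders. I could pass every well and report that a good tRNA works in hardly any cells.

Could I just reverse the marker? That's unlikely to help, since tandem and convergent layouts behave alike.

I'll ask for the marker to move to a second plasmid, leaving no Pol II cassette with the tRNA, resistance genes included. First we'll compare tRNA alone, the present construct and the mixture, matching copies and balancing mass with promoterless DNA. A marker-only well will give background, and a version with an inactive marker cassette should separate activity from size. I'll sign off on the mixture if its readthrough percentage among all live cells matches that of tRNA alone.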